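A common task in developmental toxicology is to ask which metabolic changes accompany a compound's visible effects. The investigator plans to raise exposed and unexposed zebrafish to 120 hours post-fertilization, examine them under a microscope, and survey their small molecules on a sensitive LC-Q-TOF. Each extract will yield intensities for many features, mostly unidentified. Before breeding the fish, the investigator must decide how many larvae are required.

Small as it is, a single larva can provide about as many features after quality filtering as a pool of ten. Pooling then costs animals without lengthening the feature list. More seriously, it blends severely abnormal larvae with the metabolically different remainder, so no profile can be traced to a body form.

Because coverage findings vary among laboratories, start with a pilot. Prepare roughly five single larvae and five pools of ten from the same clutch, and run blanks, replicate injections and dilutions of each type. Retain features that reach 2.5 times the blank, rise with concentration with R² above 0.64, have a technical relative standard deviation below 60%, and appear in at least 80% of both dilution and biological samples. Look beyond the totals to which metabolites pass and how precisely they are measured.

Where singles fall short, budget for the smallest workable pools, sorted by phenotype. Where they perform acceptably, expose embryos individually, score morphology and hatching, and analyze 8–12 survivors per condition one by one, including normal and abnormal animals.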